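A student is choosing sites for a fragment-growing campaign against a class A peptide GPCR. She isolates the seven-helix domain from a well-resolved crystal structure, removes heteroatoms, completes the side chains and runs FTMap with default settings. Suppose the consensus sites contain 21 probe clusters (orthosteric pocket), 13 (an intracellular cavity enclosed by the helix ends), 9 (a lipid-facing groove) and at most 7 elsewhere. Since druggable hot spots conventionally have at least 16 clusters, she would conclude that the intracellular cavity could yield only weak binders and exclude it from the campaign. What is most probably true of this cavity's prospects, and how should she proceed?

The conclusion depends on whether 13 clusters measures the cavity itself or its share of the probes. FTMap keeps only a few of the lowest energy clusters for each of its 16 probe types, so sites compete for a limited total. A deep orthosteric pocket takes 21, and the exposed transmembrane surface, normally covered by lipid, takes more. The threshold of 16 comes mainly from soluble proteins, and I would not trust a shortfall of three under this much competition.

Could the cavity be an artefact anyway? The structure is well resolved and the side chains are complete, so a hole left by missing atoms is unlikely. Isolating the helical domain could expose some artificial surface, but a cavity enclosed by the helix ends sits where transducers normally bind. The missing membrane casts more doubt on the lipid-facing groove. Conformation matters too, although this structure is evidently open enough to collect the second largest consensus site.

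Then there is what this region can actually bind. The chemokine receptors CCR2, CCR9 and CXCR2, all class A receptors for protein ligands, bind small antagonists on their intracellular side with nanomolar affinity. That does not guarantee the same for her receptor, but it makes a ceiling of weak binding hard to defend. Such compounds would need to cross the membrane and would most likely inhibit signalling.

I think the cavity is probably a real, ligandable allosteric site that could support potent compounds, and that the default run understates it. I am fairly confident that exclusion is unjustified, and less sure of the affinity she could reach. She should keep it in the campaign and remap with the orthosteric pocket and lipid-facing surface masked. Since masking raises counts by itself, she should judge the result by whether adjacent hot spots give a fragment room to grow.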